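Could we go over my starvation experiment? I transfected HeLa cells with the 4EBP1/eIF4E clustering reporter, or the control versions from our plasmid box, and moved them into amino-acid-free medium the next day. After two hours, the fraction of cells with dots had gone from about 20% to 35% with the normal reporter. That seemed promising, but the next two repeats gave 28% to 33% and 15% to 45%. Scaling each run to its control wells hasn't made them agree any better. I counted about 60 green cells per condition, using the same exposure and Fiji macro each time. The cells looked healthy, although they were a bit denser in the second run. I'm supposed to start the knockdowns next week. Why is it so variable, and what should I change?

Counting noise is the likeliest cause. With 60 cells per condition, each difference carries roughly 16 percentage points of uncertainty at 95% confidence. All three runs rose, which is encouraging. Count at least 300 cells across three wells per condition.

Next comes transfection, since brighter cells cluster more readily. Plot dots against brightness in your existing images, and if they track, use a fixed brightness window or make a stable line. Density and leftover amino acids may contribute, so seed equally, wash twice and use dialyzed serum. Dots may still be forming at two hours, so try six and 12 too.

Check what those control plasmids are. Scaling to phosphosite or binding mutants cannot correct variable starvation. In some systems T37A/T46A/S65A/T70A still gains dots when mTORC1 is inhibited, so test it with Torin1 before treating it as a fixed maximum. Include the normal reporter with 250 nM Torin1 at the same time points, and start the knockdowns once two runs agree.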